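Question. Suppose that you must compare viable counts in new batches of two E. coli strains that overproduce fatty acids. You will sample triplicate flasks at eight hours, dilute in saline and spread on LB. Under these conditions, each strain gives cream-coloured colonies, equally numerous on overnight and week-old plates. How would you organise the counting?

Model answer. Stressed cells are being judged by a response that takes time to show. An early reading can then mistake slowness for failure, as when neurons in thick, cool tissue slices seem resistant to a blocker that needs over an hour to act. Among fatty acid producers, colonies can keep emerging for about five days, so an overnight count can understate the slower strain's survival.

That error requires colonies that appear after the count. For these strains, at this culture age and on this agar, a week adds none to the overnight total. I would therefore incubate overnight at 37°C, count once on plates bearing 30–300 colonies, and compare colony-forming units per mL.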